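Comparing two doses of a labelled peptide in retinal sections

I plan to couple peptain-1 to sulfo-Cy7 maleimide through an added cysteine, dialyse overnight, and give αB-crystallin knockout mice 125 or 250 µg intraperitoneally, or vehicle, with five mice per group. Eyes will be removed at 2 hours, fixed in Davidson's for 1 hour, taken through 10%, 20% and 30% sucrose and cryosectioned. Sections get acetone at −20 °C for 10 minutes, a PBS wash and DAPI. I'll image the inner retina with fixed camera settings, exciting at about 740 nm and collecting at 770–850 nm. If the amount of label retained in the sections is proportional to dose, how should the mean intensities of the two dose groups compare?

My first thought is whether the retina's own fluorescence could pass for label, since a large constant background would pull the dose ratio towards one. Fixed retina does fluoresce, but mainly under ultraviolet, blue and green excitation. At 740 nm, flavins, lipofuscin and fixation products contribute very little, and DAPI is not excited under ordinary single-photon illumination. Melanin can emit in the near infrared, but it lies in the pigment epithelium and choroid, outside the inner retina. I would expect little tissue background there, and the vehicle sections will measure it along with the camera offset.

Next I wonder whether fluorescence tracks the amount of dye. Cyanines quench when packed closely, but there is one dye per peptide, and only a tiny fraction of an intraperitoneal dose reaches the retina, so concentrations should be far too low for that. Davidson's, sucrose, acetone and washing may remove or dim some label, but both groups receive the same treatment, and proportional retention is already the premise. Equal fractional dimming leaves the ratio unchanged.

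I therefore expect the 250 µg group to show about twice the mean intensity of the 125 µg group after subtracting the vehicle mean, provided the pixels are unsaturated. The raw ratio will be somewhat below two, depending on the offset. I would describe the result as retained Cy7 label, since fluorescence alone does not show that the peptide is intact.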